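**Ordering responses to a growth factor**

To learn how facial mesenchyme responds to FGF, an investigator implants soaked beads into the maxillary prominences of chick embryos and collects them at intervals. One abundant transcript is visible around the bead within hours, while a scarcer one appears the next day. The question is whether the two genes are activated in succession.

Such time courses usually come from embryos fixed and hybridized whole. That preparation can leave weak facial expression undetected, making simultaneous responses look sequential. Additional probe or clear staining in the trunk does not make the early blanks trustworthy.

Instead, freeze unfixed heads at every interval, section serially through the bead site, fix on the slide, and detect both transcripts by HCR. Take each onset as the earliest reproducible signal above no-probe and control-bead levels. Because the supporting evidence is limited to mouse jaw, compare sections with whole mounts at matching times.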